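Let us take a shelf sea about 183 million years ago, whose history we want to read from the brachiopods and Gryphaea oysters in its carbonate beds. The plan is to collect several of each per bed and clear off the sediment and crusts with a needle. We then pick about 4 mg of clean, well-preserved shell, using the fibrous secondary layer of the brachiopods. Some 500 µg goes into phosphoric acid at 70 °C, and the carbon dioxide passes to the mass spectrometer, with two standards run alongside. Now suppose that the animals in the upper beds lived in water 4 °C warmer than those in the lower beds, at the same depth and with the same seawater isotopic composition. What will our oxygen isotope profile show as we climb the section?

Your signal is set by calcite's temperature sensitivity, roughly 0.25‰ per degree, so we have about 1‰ to compare with anything that might disturb it. Analytical scatter is typically near 0.1‰, and 500 µg gives about 5 µmol of carbon dioxide, which is ample. Calcite powder digests within an hour at 70 °C.

The serious competitor is burial calcite hidden in shells that look clean. If it were roughly 5‰ lighter than the shell, erasing your signal would require about 20% more of it in the lower beds than in the upper. Carefully picked material is more likely to contain a few percent, worth 0.1 to 0.2‰, and similar contamination throughout would mostly shift the whole profile. Both shells are dense, low-magnesium calcite that resists recrystallization, and solid-state oxygen exchange is negligible at ordinary burial temperatures. Checking a subset for intact microstructure and low manganese would support your picking.

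As you climb, you should therefore see δ18O become about 1‰ more negative, for example from −1.5‰ to −2.5‰ VPDB. Brachiopods and oysters should move together, with a few tenths of scatter among shells, and the shift will be abrupt or gradual according to how the warming unfolded and the beds accumulated.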